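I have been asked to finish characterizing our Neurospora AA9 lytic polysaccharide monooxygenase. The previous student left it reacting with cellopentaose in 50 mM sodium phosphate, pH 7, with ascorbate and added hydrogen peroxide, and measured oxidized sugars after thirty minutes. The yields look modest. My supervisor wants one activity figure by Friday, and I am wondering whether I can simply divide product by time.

I can't, because phosphate slows copper reduction about tenfold in some LPMOs and hastens their inactivation. My endpoint could be low despite a normal initial rate, since one reduction supports roughly twenty cleavages and slow reduction only bites when re-reduction becomes limiting. The evidence covers few enzymes, so I'll test ours against MOPS at matched pH and temperature. I'll compare initial slopes, then lifetimes, adding fresh enzyme at any plateau with peroxide remaining. Renewed consumption means inactivation. For reduction, I'll lower ascorbate and substrate separately and watch for a widening gap. I'll report all three, without a blanket correction.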